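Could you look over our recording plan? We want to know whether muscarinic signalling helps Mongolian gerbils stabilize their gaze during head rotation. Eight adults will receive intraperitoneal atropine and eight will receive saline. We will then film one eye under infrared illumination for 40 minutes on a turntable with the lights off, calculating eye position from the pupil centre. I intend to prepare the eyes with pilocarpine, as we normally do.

Try adding brimonidine 0.2%/timolol 0.5% drops before you commit those animals. Informal experience is that pilocarpine by itself cannot keep mouse pupils trackable in darkness after scopolamine, another muscarinic antagonist. The addition allows tracking in adult mice at 0.3 μg/g scopolamine, but gerbils and atropine are both an extrapolation.

Record a few atropine-treated gerbils for the full 40 minutes, once with pilocarpine alone and, on a different day, with the smallest eye-covering volume of brimonidine/timolol added. Measure pupil diameter and frame loss, and watch temperature and alertness in case of systemic absorption. Compare reflex gain under both regimens in a few saline animals too, balancing the order across days.

Why would pilocarpine fail? The cause has not been pinned down. Antagonists block the iris receptors it needs, whereas reducing adrenergic dilation bypasses that block. That may be the explanation, or the customary pilocarpine dose or timing may just be inadequate.

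Keep pilocarpine alone if it tracks throughout. Otherwise, adjust and retest the combination until it tracks without lowering control gain, alertness or temperature, and give both groups the same drops.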